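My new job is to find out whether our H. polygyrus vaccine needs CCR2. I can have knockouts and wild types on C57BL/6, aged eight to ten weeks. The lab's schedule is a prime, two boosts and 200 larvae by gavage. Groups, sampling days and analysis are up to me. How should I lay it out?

Clearance is read late, but the larvae damage tissue early, and I'm taking away cells that attend to damage. When a deficiency makes the test itself hard to survive, the readout can vanish with the animals. If I staked everything on a four-group interaction at three weeks, losing the adjuvant-only knockouts would leave me with no primary result.

That group really is at risk. Unvaccinated CCR2 knockouts can die with intestinal bleeding on days 7–9, when larvae break back into the lumen, though vaccinated ones survive and expel them. Poor repair is one untested explanation.

I'll start with a few unvaccinated knockouts, agree humane endpoints, and check weight, pallor, posture and faecal blood over days 6–10. If any are lost, I'll take that group and matched comparators on days 5–6 in the main experiment, which shows establishment and recruitment but not expulsion. The day 21 comparison will be vaccinated knockouts against vaccinated wild types, as a difference with a confidence interval. Wild-type adjuvant controls will supply the denominator for protection, labelled as such, and survival goes beside the counts.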